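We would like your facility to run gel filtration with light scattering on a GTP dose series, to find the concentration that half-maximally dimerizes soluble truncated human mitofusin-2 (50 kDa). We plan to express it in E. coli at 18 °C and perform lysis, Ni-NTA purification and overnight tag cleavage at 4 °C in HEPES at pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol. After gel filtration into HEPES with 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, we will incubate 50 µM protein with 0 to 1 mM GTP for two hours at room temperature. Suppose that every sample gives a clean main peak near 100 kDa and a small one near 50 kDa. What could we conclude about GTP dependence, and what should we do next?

A 100 kDa main peak in every sample, including the one without GTP, would suggest a constitutive dimer. That reading, however, requires the protein to have started free of nucleotide and able to exchange between monomer and dimer.

An elongated monomer cannot explain the peak, because light scattering measures mass independently of shape. Nonspecific aggregation fits poorly with a clean peak at twice the monomer mass, and disulfide linkage is unlikely in fresh DTT. Nucleotide-independent association at 50 µM remains possible.

The more serious issue is that no added GTP does not mean no exposure to GTP. The protein folds in bacterial cytoplasm rich in it, and truncated mitofusin-2 can form tight dimers that persist after hydrolysis. Purification is cold, magnesium is present throughout, and no step is designed to remove nucleotide. Dimers formed in the cells could therefore reach the assay with GDP trapped at their interface, and gel filtration would remove only the free or readily released nucleotide.

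Hydrolysis during the two-hour incubation could alter the doses, but it cannot explain dimers in the zero sample.

The only supported conclusion would thus be that added GTP does not change the oligomeric state of this already dimeric preparation. There would be no half-maximal concentration to report, and no demonstration that dimerization is independent of GTP.

The next step should be to obtain nucleotide-free monomer before repeating the series. Collect the 50 kDa fraction from preparative gel filtration, scaling up if necessary, and compare it with and without GTP at matched protein concentration. Two checks matter. First, denature portions of the monomer and dimer fractions and analyze the released material by HPLC against GDP and GTP standards. Second, confirm that the monomer stays monomeric after concentration and two hours without GTP, since renewed dimerization of nucleotide-free protein would support true independence.

The expected outcome, with moderate confidence, is GDP in the dimer fraction and a monomer that dimerizes when given GTP. Any midpoint from the subsequent titration would be an apparent value for that protein concentration and incubation time, rather than a binding constant.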